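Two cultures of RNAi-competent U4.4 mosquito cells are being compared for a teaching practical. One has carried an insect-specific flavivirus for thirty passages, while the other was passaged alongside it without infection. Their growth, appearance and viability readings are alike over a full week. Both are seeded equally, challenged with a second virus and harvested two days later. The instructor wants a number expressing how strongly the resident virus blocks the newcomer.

At fixed volume, titre is proportional to the number of functioning cells, N, times their average yield, y. Therefore:

Control titre / carrier titre = (N_control / N_carrier) × (y_control / y_carrier).

When a first virus injures cells, as acute infection can in RNAi-deficient lines, both factors can rise without any specific exclusion.

These carriers grow normally and remain healthy beyond the assay's duration. The first factor is therefore about one, and sickness does not inflate the second. The ordinary calculation holds, so report exclusion as log10(control titre / carrier titre).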